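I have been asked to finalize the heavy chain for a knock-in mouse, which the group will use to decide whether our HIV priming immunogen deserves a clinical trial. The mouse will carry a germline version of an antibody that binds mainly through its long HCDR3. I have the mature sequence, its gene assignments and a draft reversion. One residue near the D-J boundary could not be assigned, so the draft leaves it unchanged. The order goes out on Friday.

This mouse must represent future vaccinees, who each make their own junctions. The leftover mature residue could flatter our immunogen, and tracing the donor's ancestor would recover just one rearrangement.

Before ordering, I will search deep repertoires from several unexposed people for long HCDR3s sharing our reverted D-J segment, with spacing preserved and that position as a wildcard. Counting each clonotype once per donor, I will take the commonest amino acid, even if it is neither mature nor D-encoded and weakens binding. Sparse or nearly tied counts mean I must flag the choice as uncertain.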